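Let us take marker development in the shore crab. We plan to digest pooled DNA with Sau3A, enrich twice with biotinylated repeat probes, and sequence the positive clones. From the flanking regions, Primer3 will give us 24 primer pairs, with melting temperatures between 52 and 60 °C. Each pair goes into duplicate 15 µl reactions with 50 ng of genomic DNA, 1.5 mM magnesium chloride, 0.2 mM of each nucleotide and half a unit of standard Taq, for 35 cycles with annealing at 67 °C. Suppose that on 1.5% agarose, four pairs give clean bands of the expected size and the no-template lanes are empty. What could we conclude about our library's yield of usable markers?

A primer's melting temperature is the point at which about half of it is paired with its complement, and binding falls steeply above that. We therefore normally anneal about 3 to 5 °C below it. Here we would be annealing 7 to 15 °C above it, so most of our primers would barely bind, however well they matched the crab DNA. Calculated melting temperatures can be off by a few degrees, which might let the most stable pairs work, but would not rescue the whole set. Our 1.5 mM magnesium is an ordinary starting concentration and would not close that gap.

We could thus conclude very little about yield. Four pairs amplify, but the other twenty have not had a fair test, and four in 24 probably understates amplification success considerably. Duplicates would simply repeat the failure, while empty no-template lanes only argue against contamination. We should rerun the pairs on a gradient of roughly 48 to 60 °C, then genotype individual crabs with those that amplify, counting as usable the loci that are polymorphic and reliably scored.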